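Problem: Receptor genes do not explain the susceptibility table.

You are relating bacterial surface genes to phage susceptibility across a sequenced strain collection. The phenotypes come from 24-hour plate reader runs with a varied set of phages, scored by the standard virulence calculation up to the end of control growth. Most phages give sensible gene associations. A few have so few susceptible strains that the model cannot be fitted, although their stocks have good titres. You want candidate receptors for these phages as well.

Possible cause: Susceptible strains may have been labelled resistant. The standard calculation ends when the control enters stationary phase, but some phages bring the density down only later. Strains that carry the receptor then land in the resistant group, which erases the association. Adding genomes or changing the model will not repair those labels.

Remedy: Regenerate the phenotypes before refitting.

1. For all phage and strain combinations, including those that already look sensible, take the area under the OD curve between 0 and 24 hours.
2. Compute R = area with phage/area of the same strain without phage. Label the strain susceptible when R is under 0.8, and check that this working limit is beyond the spread of uninfected replicates.
3. Store lysis speed as its own variable, namely the first time point with a cumulative ratio under 0.8. Whether a strain is suppressed and how quickly may depend on different genes.
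4. Examine every curve whose label has switched. Late lysis follows the control to its plateau and then falls, whereas regrowth shows an early dip and a later rise.
5. Test the new positives by dilution plating, using purified phage if possible so that other antibacterial substances are not mistaken for infection. Lower the top agar from 0.5% to 0.3% before dismissing a jumbo phage that gives no plaques.
6. Repeat the association analysis with the corrected labels, and treat the genes it finds as candidates to be tested.

If the problem persists: Look at the final hours of the run. Infected cultures that are still sinking relative to controls call for a longer pilot, particularly with slow hosts. If the curves never separate, plate the negatives, because siphoviruses and turbid-plaque phages can escape detection in liquid.

Caution: Late lysis has been established only narrowly, in related Pseudomonas aeruginosa jumbo phages. Diagnose it from your own curves, since genome size alone does not show it.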